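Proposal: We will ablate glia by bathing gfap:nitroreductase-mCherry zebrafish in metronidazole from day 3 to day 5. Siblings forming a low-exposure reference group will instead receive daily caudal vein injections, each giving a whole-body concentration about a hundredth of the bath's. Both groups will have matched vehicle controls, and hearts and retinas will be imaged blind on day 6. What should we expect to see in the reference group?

Review: The label "low-exposure" rests on an average over the whole animal, although the dose enters at one point and travels in one direction. Material delivered that way stays concentrated for the first part of its journey. An organ early on the route can be heavily dosed while the average remains trivial.

In this design the early organ is the heart, into which the caudal vein drains. Your reference larvae may thus lose cardiac glia too. If they shared a cardiac phenotype with the bathed larvae, you might decide that it had nothing to do with ablation.

Be prepared for a clear fall in cardiac mCherry with little retinal change. Injection by this vein can produce that pattern even though both tissues carry the enzyme. The probable, unmeasured explanation is that the heart meets the bolus intact, whereas too little reaches the retina, however permeable it is. No particular percentage loss can be promised.

Please recast this group as your heart-selective treatment, with injected vehicle as its reference. Compare single and daily injections at several doses, beginning with about eight larvae each, and adopt the mildest regimen that depletes the heart. Reduce it if retinal signal also drops. Support for retinal sparing is still slight, so budget extra larvae before claiming it.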